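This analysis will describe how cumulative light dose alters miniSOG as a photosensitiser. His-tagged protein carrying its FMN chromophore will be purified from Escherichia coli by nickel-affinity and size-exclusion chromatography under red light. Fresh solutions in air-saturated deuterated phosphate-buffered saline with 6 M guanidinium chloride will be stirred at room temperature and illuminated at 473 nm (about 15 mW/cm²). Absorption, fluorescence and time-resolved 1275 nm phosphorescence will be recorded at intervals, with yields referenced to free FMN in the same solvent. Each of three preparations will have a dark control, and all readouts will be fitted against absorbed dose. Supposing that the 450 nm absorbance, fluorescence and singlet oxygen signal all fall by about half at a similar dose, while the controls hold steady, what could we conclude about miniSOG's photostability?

Absorbance, fluorescence and singlet oxygen falling together, with steady dark controls, would tell me that light is destroying the chromophore. Before attributing that to miniSOG, I need to know where the chromophore is. FMN is held noncovalently in a small LOV domain, so I wonder whether it could escape during illumination.

The solvent makes that concern much larger. At 6 M, guanidinium chloride should unfold this protein and release its FMN before the light is even switched on. For the experiment to describe miniSOG, most of the protein would have to stay folded and loaded under strongly denaturing conditions, which is very unlikely. The dark controls wouldn't warn me, because they would be equally unfolded and free FMN is stable in the dark.

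I'd therefore be watching free flavin bleach beside an unfolded polypeptide, which explains why all three signals fall in step. Folded miniSOG behaves differently because its pocket restricts oxygen access and nearby residues quench the flavin triplet. Its singlet oxygen yield starts at roughly 0.03, against roughly 0.5 to 0.6 for free FMN, and can rise with irradiation as those residues are oxidised and the flavin is converted. Denaturation removes the very environment I want to study. I'd expect the first measurements to reveal this, with yields close to the FMN reference and a smooth 450 nm band lacking the shoulders of bound flavin.

I could conclude nothing about native miniSOG's photostability from this result. The half-loss dose would describe released FMN in guanidinium solution containing denatured protein. I'd repeat the series in deuterated PBS without guanidinium, with free FMN irradiated alongside, and ultrafilter aliquots before and after illumination to detect any light-induced release. Guanidinium is best kept for separate aliquots after irradiation, to release and measure the remaining flavin.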